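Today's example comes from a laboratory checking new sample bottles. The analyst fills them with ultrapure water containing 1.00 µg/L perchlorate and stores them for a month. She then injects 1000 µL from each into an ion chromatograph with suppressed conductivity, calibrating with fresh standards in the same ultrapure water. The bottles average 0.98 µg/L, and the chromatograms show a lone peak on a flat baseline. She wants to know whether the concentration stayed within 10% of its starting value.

When should you distrust a large injection at this concentration? You should do so when the sample carries chloride, sulfate, nitrate and carbonate that the standards lack. In tap water, perchlorate sits on their tail and can read 30–50% low, with worse losses at larger volumes and lower concentrations. A precise result just under a limit can then hide an exceedance. Laboratories have had mixed experiences with this, so for such samples you would check your own recovery with a low spike in similar water.

Now look at what went into these bottles. It was ultrapure water, the same as in the standards, and the baseline is flat. There is no mass of other anions to distort the peak.

So we proceed normally. Confirm that the blanks and check standards pass, read each bottle from the calibration line, and compare the mean and its uncertainty with the range of 0.90 to 1.10 µg/L. She needs no cleanup or recovery correction. Provided the scatter is small, 0.98 µg/L shows that the bottles are suitable.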